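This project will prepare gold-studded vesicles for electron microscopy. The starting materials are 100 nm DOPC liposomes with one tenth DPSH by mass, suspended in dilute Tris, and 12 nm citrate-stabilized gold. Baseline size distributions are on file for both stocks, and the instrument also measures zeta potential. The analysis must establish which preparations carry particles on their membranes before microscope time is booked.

The usual first move is to mix the stocks and trust the thiols. However, DPSH's anionic phosphate repels citrate gold, preventing the contact that bonding requires. We will therefore measure zeta potential in the working buffer and couple only positive vesicles. Negative batches will be remade with DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, then stirred with gold for two hours. A preparation will qualify if its Z-average grows by roughly 15–45 nm, with no additional peaks and polydispersity near or below 0.2. Movement of the vesicle peak alone will not count.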